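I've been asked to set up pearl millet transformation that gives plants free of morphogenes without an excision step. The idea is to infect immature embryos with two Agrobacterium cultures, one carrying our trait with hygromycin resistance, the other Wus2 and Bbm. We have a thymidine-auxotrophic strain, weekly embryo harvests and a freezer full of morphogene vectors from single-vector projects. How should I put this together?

Whatever I take from that freezer earned its reputation acting inside the cell that carried it. I would be asking it to act next door. A cell that makes enough of a signal for itself may have too little to stimulate others, so past success doesn't qualify a vector for this job.

My producers will be the morphogene recipients, and the cells I want will hold only the trait. In sorghum, the weak Axig1:Wus2 cassette works on a shared T-DNA but can give no plants in this arrangement, probably for lack of WUS. That evidence is thin, and for millet it's only a suspicion. Still, an empty plate could make me wrongly dismiss the species.

So I'll choose a vector with a strong promoter on Wus2 itself, starting with maize PLTP driving both Wus2 and Bbm. I'll mix nine parts trait culture to one part morphogene culture, each at OD550 0.7. A pilot will include each culture alone and an Axig1:Wus2 mixture. If the suspicion holds, PLTP should give more shoots that are trait-positive and morphogene-negative by PCR.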